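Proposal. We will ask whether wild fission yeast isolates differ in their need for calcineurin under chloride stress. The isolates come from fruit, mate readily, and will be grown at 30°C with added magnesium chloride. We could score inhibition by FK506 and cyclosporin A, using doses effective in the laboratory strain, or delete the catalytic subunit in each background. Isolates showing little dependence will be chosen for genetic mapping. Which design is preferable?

Review. The first design seeks confirmation from two treatments that face the same obstacles. When one obstacle defeats both, their agreement feels persuasive while adding little. Protein blotting has this problem when different antibodies pick out the same wrong band, probably because their recognition sites overlap.

Your compounds have separate binding proteins, but an isolate that admits little drug or expels it efficiently could blunt both. It would be scored as needing little calcineurin, and you might spend the project mapping drug handling.

I favour deletion. In Cryptococcus gattii, doses that stop relatives can substantially understate a tolerant strain's dependence, probably through incomplete inhibition. Whether fission yeast behaves similarly needs testing. Make two independent deletions per background, and compare fivefold dilutions with the parent, with and without chloride. Include the drug-treated parent, since a sicker deletion mutant would support the suspicion. Before choosing isolates, repeat the comparison in triplicate shaken cultures. Cryptococcus mutants can keep an advantage on agar that they lose in broth, so map only differences that you have checked in both.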